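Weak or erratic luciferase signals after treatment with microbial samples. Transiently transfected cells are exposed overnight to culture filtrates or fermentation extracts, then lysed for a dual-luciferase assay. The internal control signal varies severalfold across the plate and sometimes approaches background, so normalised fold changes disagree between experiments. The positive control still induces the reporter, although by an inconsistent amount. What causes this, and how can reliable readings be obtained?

The likeliest cause is that the samples are harming the cells, through acidity, broth components or extraction solvent. Uneven transfection comes next, followed by incomplete lysis or direct luciferase inhibition. Look at the raw control readings: low values confined to treated wells implicate the samples, while scatter in untreated wells points to transfection or handling.

For toxicity, run a twofold dilution series with a viability assay and use doses retaining at least 80 to 90% of untreated viability. Neutralise filtrates, keep DMSO around 0.1%, and include uninoculated broth processed identically. Titrate filtrate and broth from about 4% to below 0.1% on each cell line, since a few percent of MRS broth alone can harm sensitive lines. Stay at doses where the broth is harmless, because normalising to damaged controls gives unreliable ratios. A six-hour exposure often suffices.

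For uneven transfection, transfect one batch of cells and replate it the next day. Start with a 10:1 ratio of reporter to control plasmid, aiming for control signals at least 100 times background. Avoid edge wells, wash gently, lyse for 15 to 20 minutes with shaking, and use fresh substrate at room temperature.

To detect inhibition, add sample to lysate from untreated, transfected cells. An immediate drop calls for more dilution or better washing before lysis.

Always inspect both channels, since a falling control can masquerade as induction, and reject wells near background. If variability persists, use a stable reporter line normalised to viable cell number.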